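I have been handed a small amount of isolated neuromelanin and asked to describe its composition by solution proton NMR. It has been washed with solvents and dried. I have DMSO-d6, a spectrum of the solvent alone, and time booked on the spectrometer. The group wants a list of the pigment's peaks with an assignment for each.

Only about 5% will dissolve, so I need water suppression and thousands of scans. Very slow stirring for 48 hours will do, without sonication. At that dilution, loosely held compounds can look as prominent as pigment, and my blank cannot show what the solid carries. I will therefore centrifuge, measure the supernatant, and extract that same pellet two or three more times, recording identically. Whatever washes out, as the aromatic 7.2 ppm peak should, stays off my list. Before assigning anything, I will also measure diffusion and distrust peaks moving faster than dolichol's 5.1 ppm signal.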